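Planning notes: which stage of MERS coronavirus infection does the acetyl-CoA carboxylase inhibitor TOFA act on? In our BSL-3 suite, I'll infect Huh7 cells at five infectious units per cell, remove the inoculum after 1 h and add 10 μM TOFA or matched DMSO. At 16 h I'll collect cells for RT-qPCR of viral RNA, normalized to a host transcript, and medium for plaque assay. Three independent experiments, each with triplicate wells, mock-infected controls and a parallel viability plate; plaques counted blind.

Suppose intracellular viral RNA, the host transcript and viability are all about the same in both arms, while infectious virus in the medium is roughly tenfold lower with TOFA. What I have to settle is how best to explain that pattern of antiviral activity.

Nearly every cell is infected before TOFA is added, so entry and spread cannot explain the difference. Equal viral RNA indicates intact RNA synthesis. Could the cells simply be making or exporting less protein? A shutdown sufficient to cut yield by 90% should also reduce viral RNA, which depends on newly translated replicase, and probably viability. Neither changed. Slower secretion isn't measured here, but it would act at release and so leave the stage assignment intact. Lipid depletion fits, since envelope formation and spike and E palmitoylation need fatty acids. TOFA most likely acts late, after RNA synthesis, on the assembly or release of infectious particles.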